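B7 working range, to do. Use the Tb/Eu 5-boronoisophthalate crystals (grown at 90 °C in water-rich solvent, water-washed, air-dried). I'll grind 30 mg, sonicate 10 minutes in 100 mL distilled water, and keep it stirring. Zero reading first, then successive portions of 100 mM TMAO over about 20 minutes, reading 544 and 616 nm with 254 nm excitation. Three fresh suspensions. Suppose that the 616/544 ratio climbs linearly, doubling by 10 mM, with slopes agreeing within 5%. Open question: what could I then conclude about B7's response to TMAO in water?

I notice that concentration and time rise together in this titration, so I should ask whether the suspension could change by itself. Aggregation or slow restructuring in water might produce a smooth trend, and three identically timed runs could reproduce it. But the drift would have to approach a doubling of the ratio in 20 minutes. These crystals formed in water-rich solvent at 90 °C and were washed in water, so rapid transformation in cooler water seems unlikely. Grinding exposes fresh surfaces, but their quickest adjustment should happen during sonication, before the zero reading. Aggregation and settling mainly alter how much solid is in the beam, and because both metals share the particles, that largely cancels in the ratio. I might expect a few percent of drift, as a rough estimate, which is far too little.

The same cancellation handles dilution. Reaching 10 mM takes about 11 mL of stock, lowering both signals by around 10%. TMAO also absorbs negligibly at 254 nm and at both emission wavelengths, so I see no optical route to a doubling.

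I also consider pH, since the water is unbuffered and boronic acids respond to base. TMAO is a very weak base, however, and the pH shift should be modest and concentrated in the earliest additions. A steady linear climb throughout fits that explanation poorly, although I would want a pH-matched comparison before claiming a particular binding mechanism.

I would conclude that this batch of B7 gives a reproducible, linear ratiometric response to TMAO in distilled water up to at least 10 mM, with a sensitivity of about 10% of the starting ratio per mM. Saturation has not been reached, so the upper limit may be higher, while the lower limit needs the noise of the zero reading. The ratio alone would not establish which emission changed, or whether the response is selective in real samples.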